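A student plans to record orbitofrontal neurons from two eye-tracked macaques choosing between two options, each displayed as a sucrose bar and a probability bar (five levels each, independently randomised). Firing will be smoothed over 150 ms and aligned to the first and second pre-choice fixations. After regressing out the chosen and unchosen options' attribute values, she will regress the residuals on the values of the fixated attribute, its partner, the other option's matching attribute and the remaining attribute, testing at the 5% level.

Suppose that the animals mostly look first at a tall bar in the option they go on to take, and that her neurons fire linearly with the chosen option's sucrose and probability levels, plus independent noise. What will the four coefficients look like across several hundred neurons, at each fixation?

My first worry is that gaze and value are entangled. If the animals look first at a tall bar in the option they will choose, the fixated attribute and its partner usually are the chosen values, so raw firing would seem to follow gaze. But a false effect needs some value signal to survive the first regression. These neurons are linear in exactly the variables being removed, so only noise remains, and a gaze bias cannot give independent noise a consistent slope.

Could the smoothing or alignment put the signal back? Smoothing is linear, so it blurs the time course while keeping firing linear in chosen sucrose and probability. Provided she fits the first regression to the same bins and alignment as the second, that signal is removed. Neighbouring bins will share noise, so chance hits will come in short runs.

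Then I ask what else residualising does. It also removes the part of the noise that happens to line up with the chosen and unchosen values. Because the gaze-labelled values overlap with those, the second-stage coefficients will scatter less than their ordinary standard errors imply. That makes the test conservative, especially where gaze best predicts choice. It would also shrink real gaze effects, which a joint regression would estimate better, but these neurons have none.

So I expect all four coefficients to be centred on zero at both fixations, with positive and negative values about equally common and no excess for the fixated attribute or its partner. Each should be significant in about 5% of neurons at most, and probably fewer, meaning up to roughly 15 of 300 in any one bin. The looking bias will not make these neurons appear gaze-dependent.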